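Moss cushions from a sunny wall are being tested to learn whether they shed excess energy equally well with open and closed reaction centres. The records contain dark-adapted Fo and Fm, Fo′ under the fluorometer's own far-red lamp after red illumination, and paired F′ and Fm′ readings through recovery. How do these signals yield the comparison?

Signal equals yield times measuring intensity. If internal far-red multiplies that intensity by g, Fo′ rises and quenching is masked. Obtain g as an inert fluorophore's on/off signal ratio, divide far-red readings by it, then remove photosystem I background everywhere.

With basal losses set to one and photochemistry to P, competing rates give Fm/Fo = 1 + P and Fm/Fo′ = 1 + P + NPQopen. Hence NPQopen = Fm/Fo′ − Fm/Fo.

Likewise, reopened centres give Fm/F′ − 1 = P + NPQopen. Regressing this on Fm/Fm′ − 1 therefore provides a cross-check, whose slope estimates NPQopen/NPQclosed from almost coincident readings.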